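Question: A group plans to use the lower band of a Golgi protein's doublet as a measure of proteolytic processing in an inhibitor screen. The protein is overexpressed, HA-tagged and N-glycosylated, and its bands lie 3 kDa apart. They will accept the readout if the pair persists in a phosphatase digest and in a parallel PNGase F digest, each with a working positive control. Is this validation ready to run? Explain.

Model answer: The band is being identified by elimination, with the alternatives tested one at a time on a molecule that may bear both. Elimination fails if one alternative interferes with the test for another. A large attachment may, for instance, make a small one inaccessible or its removal invisible.

In this case, N-glycans could conceal a difference due to phosphate. The lower band would be labelled a cleavage product when it was really the less phosphorylated form, and compounds that alter phosphorylation would be scored as affecting proteolysis. The positive controls establish only that the enzymes are active.

The validation needs a combined digest, because an N-glycoprotein pair can outlast either treatment and still become one band after both. How often this happens, and why, is unknown. The group should denature one sample, counter the SDS with nonionic detergent, and compare mock, both single digests, and deglycosylation followed by phosphatase. Merging only in the last lane, with the signal conserved, points to phosphorylation, and phosphatase inhibitors should prevent it. Only a pair that survives complete double digestion should go forward for confirmation as a cleavage readout.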